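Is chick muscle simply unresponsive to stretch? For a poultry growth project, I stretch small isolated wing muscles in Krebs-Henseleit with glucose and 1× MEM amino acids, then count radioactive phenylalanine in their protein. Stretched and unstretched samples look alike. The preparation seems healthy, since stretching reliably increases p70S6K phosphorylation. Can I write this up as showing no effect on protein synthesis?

You could be reporting a false negative caused by your incubation solution. Isolated mouse EDL can switch on mTOR in that mixture without a measurable synthesis increase, yet shows both responses in high-glucose DMEM. Responsive p70S6K therefore doesn't prove that your conditions permit faster translation.

Whether chick muscle behaves likewise needs testing. Run resting and stretched muscles in DMEM (25 mM glucose) alongside your current solution, and assess incorporation and phosphorylation in each. If stretch boosts incorporation in DMEM, use it for both measurements from then on.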